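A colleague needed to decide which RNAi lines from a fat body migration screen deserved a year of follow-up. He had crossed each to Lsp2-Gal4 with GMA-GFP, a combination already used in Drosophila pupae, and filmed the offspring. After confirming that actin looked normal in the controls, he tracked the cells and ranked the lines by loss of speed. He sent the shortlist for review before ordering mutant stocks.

The order should wait. GMA-GFP itself shifts these cells' speed, apparently downwards, despite normal-looking actin and previous use. Sharing it across groups does not guarantee that its effect cancels, and real hits may differ by only 15%. Retest shortlisted and borderline lines with LifeAct-GFP, which leaves speed without significant change. Avoid Utrophin-GFP, which slows cells. Check the new baseline by tracking nuclear mCherry with and without LifeAct-GFP under matched conditions. Divide reporter speed by control speed, subtract one, and calculate a confidence interval across pupae. If that bias is acceptably small, rank the lines again.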